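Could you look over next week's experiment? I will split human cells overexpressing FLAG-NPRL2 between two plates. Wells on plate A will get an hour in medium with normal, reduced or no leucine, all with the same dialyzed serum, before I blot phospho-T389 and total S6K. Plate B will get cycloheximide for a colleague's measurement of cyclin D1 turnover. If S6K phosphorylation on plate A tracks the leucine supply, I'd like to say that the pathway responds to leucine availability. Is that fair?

Yes, that reading is sound. The time to worry is when a translation inhibitor is used to make amino acids accumulate. Such a drug also halts the replacement of every short-lived protein. In human cells, overexpressed tagged NPRL2 can then drop quickly, and because it belongs to an mTORC1 inhibitor, its loss is a possible, unproven contributor to any activation.

In your design, cycloheximide goes only onto plate B. Your S6K samples all come from plate A, where you change leucine itself, so the drug cannot account for their differences.

Seed the wells evenly and keep everything except leucine the same across the media. Stagger the medium changes so that each well gets the full hour, then lyse on ice with phosphatase inhibitors. Quantify unsaturated bands, express phospho-T389 relative to total S6K, and compare each condition with normal leucine. Repeat with independent cultures as you normally would.

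Run the experiment as planned. If the ratio consistently follows the leucine supply, conclude that mTORC1 signaling in these cells responds to leucine availability.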